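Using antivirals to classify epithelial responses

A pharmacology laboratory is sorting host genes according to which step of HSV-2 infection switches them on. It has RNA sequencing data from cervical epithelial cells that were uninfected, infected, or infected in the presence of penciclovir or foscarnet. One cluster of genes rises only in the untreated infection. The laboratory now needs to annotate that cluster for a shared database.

At this stage the cluster can be labeled only as sensitive to polymerase inhibitors. These drugs deprive the virus of new templates and thereby lower its total RNA. Genes that respond to heavy viral expression could therefore behave exactly like genes that need DNA synthesis.

To tell them apart, obtain an established mutant that is arrested elsewhere but still makes plentiful RNA. An ICP4-deficient strain is the natural candidate, by analogy with HSV-1. Verify by qPCR that its genomes do not increase, and profile it together with the original four conditions.

Its transcriptional output must also be verified. Mix a fixed amount of spike-in with equal quantities of total RNA, ensure that rRNA is comparable, and then deplete and sequence. Divide viral reads by spike-in reads and multiply by one million. Total library reads make a poor denominator because host shutoff varies.

Any gene that the mutant induces, once confirmed by RT-qPCR, can be annotated as not strictly requiring replication. The others may truly require it, but leave them unresolved unless a nonreplicating infection supplies as much viral RNA as one that induces them.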